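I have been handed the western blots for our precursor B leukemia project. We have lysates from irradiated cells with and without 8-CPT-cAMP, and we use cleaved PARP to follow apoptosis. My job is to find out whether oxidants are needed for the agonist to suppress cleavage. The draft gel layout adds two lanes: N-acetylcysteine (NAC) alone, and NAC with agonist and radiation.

What would a strong cleaved band in that last lane tell me? I would be tempted to call it lost protection, but NAC plus 8-CPT-cAMP drives these cells into apoptosis with no radiation at all. A clean NAC lane would hide that, since the killing takes both compounds. Subtracting band intensities would not recover the answer either.

I'll switch to ascorbate. It scavenges without this lethality, which suggests that the NAC interaction has some cause other than oxidant removal.

I need eight lanes: vehicle, agonist, ascorbate and the pair, each with and without radiation. Cultures get 100 μM ascorbate for an hour, then 100 μM agonist for 45 minutes before exposure. The unirradiated pair is the lane I'll read first, backed by propidium iodide uptake at 24 hours. If it shows clearly more death than either single treatment, I must change scavenger again.

I'll also stain sister cultures with CellROX Green two hours after exposure. Continued protection only argues against a need for oxidants if ascorbate really lowered them.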